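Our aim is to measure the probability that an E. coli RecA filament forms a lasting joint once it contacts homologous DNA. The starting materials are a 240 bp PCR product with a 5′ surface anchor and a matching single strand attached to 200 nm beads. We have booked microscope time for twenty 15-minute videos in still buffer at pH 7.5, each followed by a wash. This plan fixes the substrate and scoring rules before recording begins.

Each event arises when a diffusing bead brings its filament to an anchored target and pauses. Most beads leave again, while successful exchange links the bead to the glass. On short, fully paired targets at pH 7.5, that step almost never happens, so videos of the unmodified PCR product would contain mostly background.

We will instead anneal a 170-nucleotide outgoing strand to the middle of the 240-nucleotide anchored strand. Both 35-nucleotide ends will be free to pair with the invader. Gel purification will remove uncovered anchor strands, which could mimic exchange.

Efficiency will equal wash-resistant tethers divided by all pauses over 200 ms. We anticipate about 0.1–0.2, compared with a few hundredths or less without RecA, with ADP or with heterologous DNA. Only tethers moving like a full-duplex standard will be called products.

The evidence behind these expectations is narrow, and blunt-target failure is poorly quantified, so the first session will include a blunt chamber. Our conclusions will not extend to initiation inside intact duplex, because overhangs may permit RecA-assisted annealing.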